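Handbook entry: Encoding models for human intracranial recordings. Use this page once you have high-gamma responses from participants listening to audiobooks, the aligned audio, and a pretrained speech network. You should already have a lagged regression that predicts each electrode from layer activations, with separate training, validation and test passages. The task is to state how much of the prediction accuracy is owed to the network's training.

A common approach is to shuffle the trained weights and call the result untrained, but this can remove information that a real untrained network retains. The loss is then credited to training. Steps 1 and 2 matter most for preventing this.

1. Construct the control with the architecture's default initialization, using several seeds. Keep fixed preprocessing unchanged, and load no trained weights or normalization statistics. Default matrices are usually small and full rank, so most input information gets through. Trained weights tend to be larger and, once shuffled, probably push units into saturation.

2. Predict the electrodes from the network's own input with the same regression and lags. Early control layers should roughly equal this score, because they should carry much the same information. If they fall far below it, stop and look for saturated or silent units.

3. Fit a strong acoustic baseline. Include a cochleagram and a log-mel spectrogram, and choose on the validation passages. Uncompressed amplitudes set the bar misleadingly low.

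4. Judge the control according to what it receives. An untrained network fed waveforms or an inferior spectrogram can miss the best acoustic baseline without being faulty.

5. Report trained minus default-initialized accuracy on the test passages, together with the acoustic baseline. Expect a much smaller difference for spectrogram networks than for waveform networks, which probably also gain by learning a frequency analysis.

6. If shuffled scores exist, separate their gap into (trained − default-initialized) and (default-initialized − shuffled). Only the former is improvement over an untrained network. Shuffling answers the different question of whether the weight distribution is enough.

Direct evidence for the shuffling penalty is narrow and comes from monkey recordings. It depends on the sounds and may vary with activation functions and normalization, so use step 6 to measure it here. If the controls agree, either supports the same conclusion.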